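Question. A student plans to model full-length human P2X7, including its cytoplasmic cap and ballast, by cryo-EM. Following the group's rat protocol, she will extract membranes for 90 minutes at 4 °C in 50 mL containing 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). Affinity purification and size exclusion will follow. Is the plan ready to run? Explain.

Model answer. The conditions were chosen for one species and are being applied to another. Relatives need not share an optimum, so the newcomer may appear to lack something that it would show under suitable conditions. For example, poppy seedlings in the sugary medium customary for Arabidopsis can seem insensitive to an immune peptide that slows their growth in sugar-free medium.

Here the newcomer is the human receptor, which is known from experience to need more CHS than the rat protein, for reasons still uncertain. At 8 mM, its extracellular and transmembrane domains will reconstruct, but its cytoplasmic domains will be weak or missing. The student could wrongly call them disordered.

She should therefore change the extraction to 40 mM DDM with about 17 mM CHS. For 50 mL, that takes 1.02 g DDM and 517 mg CHS Tris salt, sonicated until dissolved. Downstream buffers need no extra CHS. Since this is a working concentration and not a proven optimum, she should classify an early dataset in 3D and check what fraction of particles shows cytoplasmic density.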